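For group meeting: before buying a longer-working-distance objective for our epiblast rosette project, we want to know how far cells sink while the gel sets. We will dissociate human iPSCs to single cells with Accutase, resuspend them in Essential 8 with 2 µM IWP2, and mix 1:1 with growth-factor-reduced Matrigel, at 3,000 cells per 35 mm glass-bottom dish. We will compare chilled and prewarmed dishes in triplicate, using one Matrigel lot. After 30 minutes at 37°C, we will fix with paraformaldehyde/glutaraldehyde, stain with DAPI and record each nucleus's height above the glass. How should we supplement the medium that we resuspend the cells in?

Our reflex with single iPSCs is to add a ROCK inhibitor, because dissociation triggers myosin-driven blebbing and eventually apoptosis. For growing rosettes we would need that protection. Here, though, we fix after 30 minutes, and most of the dying takes hours. A blebbing cell still has nearly the same volume and buoyant density, and its nucleus will still take up DAPI. Y-27632 also changes spreading and motility, but neither should move a cell far in half an hour compared with settling through liquid Matrigel. Including it or omitting it should give us practically the same heights.

We might also be tempted to add albumin or methylcellulose to keep the suspension comfortable and even. Anything that appreciably thickens the mixture, changes its density or interferes with gelling would alter the very thing we want to measure. At 3,000 cells per dish we have little clumping to prevent, and the Matrigel supplies plenty of protein. IWP2 acts by blocking Wnt secretion, which is irrelevant on this timescale, and its trace of DMSO should not affect setting. It can stay because it belongs to our real recipe.

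Essential 8 is bicarbonate-buffered and drifts alkaline on the bench, which makes extra HEPES worth a thought. However, it already contains some, handling is brief, and our eventual cultures will go through the same drift. The fixative could matter more, since paraformaldehyde alone can make Matrigel collapse and bring nuclei down with it. We have already included glutaraldehyde to hold the gel together, and its autofluorescence is unlikely to hide bright, isolated nuclei. Any slight shrinkage should be small against the differences in working distance between objectives.

We will therefore resuspend in Essential 8 with the planned 2 µM IWP2 and add nothing else, then compare chilled and prewarmed dishes as written. We can be quite confident that survival supplements would not change which objective we buy.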